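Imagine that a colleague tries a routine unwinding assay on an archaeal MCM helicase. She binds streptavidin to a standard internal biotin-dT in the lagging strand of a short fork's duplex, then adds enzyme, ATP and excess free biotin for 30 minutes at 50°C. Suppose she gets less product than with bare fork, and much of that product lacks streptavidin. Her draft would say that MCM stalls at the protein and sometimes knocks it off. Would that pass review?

Neither claim is supported yet. Streptavidin challenged with free biotin comes off this attachment in duplex DNA without any helicase. She should incubate the duplex with biotin for 30 minutes at 50°C, omitting MCM. A single-stranded control would mislead her, because streptavidin stays on it.

A PEG4 spacer greatly reduces the loss, though some persists at 50°C. Traptavidin is another option, and either needs the same retention test.

The lower yield could reflect loading. Fly and yeast CMG can lose half their unwinding when traptavidin occupies a short fork before they load. Whether her MCM shares that sensitivity needs checking.

With the modified strand labeled, she should load MCM without allowing unwinding, add a saturating amount of roadblock, and then supply ATP with biotin. A bound fraction matching a reaction without free biotin will confirm that binding came first. Roadblock-free and roadblock-first lanes belong on the same gel.

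If both orders inhibit, she needs single-turnover kinetics and a melting assay, since proteins can stabilize duplexes. She should withhold both claims until these controls are done.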